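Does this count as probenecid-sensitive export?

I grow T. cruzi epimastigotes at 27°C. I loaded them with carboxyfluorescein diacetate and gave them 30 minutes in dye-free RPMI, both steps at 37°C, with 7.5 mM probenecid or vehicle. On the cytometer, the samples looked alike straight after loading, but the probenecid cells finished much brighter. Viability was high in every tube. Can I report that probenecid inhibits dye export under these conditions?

Best answer: Yes. This assay tends to mislead when it is run only at the 27°C growth temperature, where controls probably export dye too slowly to separate from inhibited cells, and probenecid can look inactive. Your incubations were already at 37°C with a suitable dose, so that concern does not apply. Matching starting fluorescence and good viability support the ordinary reading.

Set your gate at the vehicle sample's 95th percentile, subtract the vehicle's positive percentage from the treated percentage, and report the difference along with your dose and assay temperature.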